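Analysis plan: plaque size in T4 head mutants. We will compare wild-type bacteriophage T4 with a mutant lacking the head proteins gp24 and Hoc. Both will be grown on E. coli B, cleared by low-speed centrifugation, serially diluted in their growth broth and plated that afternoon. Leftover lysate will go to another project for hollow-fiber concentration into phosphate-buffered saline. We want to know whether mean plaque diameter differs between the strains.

T4 lacking both gp24 and Hoc loses more infectivity than other tested variants during hollow-fiber concentration into phosphate-buffered saline, so stocks prepared that way need their recovery measured. Our phage will be plated straight from lysate, in broth. Only the leftovers will meet the cartridge or the new buffer, so this study needs no recovery controls.

We will photograph the plates after equal incubation, measure well-separated plaques and average the diameters for each independent lysate. We will then report the difference between strain means with its 95% confidence interval.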